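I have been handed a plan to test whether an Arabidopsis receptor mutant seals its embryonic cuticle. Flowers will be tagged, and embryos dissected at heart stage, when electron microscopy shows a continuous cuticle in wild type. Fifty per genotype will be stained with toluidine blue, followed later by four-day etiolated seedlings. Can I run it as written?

Both samples sit outside the period I care about. A barrier tested before it matures fails even in controls, and one tested after further growth may have failed in the interim.

Wild-type heart embryos take up dye despite their finished appearance, since exclusion begins only around mid torpedo. I could miss a real difference and fall back on the seedlings. Those can leak when embryos don't, possibly from the stress of expansion, so I might then misdate the defect.

I will move the dissection to fully expanded embryos that have not dried, choosing the day from a wild-type staining series and confirming that the mutant has caught up. Uninjured embryos get one minute in 0.05% toluidine blue with 0.4% Tween 20, then five rinses. I will call the defect embryonic only if they stain more than wild type at that stage.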